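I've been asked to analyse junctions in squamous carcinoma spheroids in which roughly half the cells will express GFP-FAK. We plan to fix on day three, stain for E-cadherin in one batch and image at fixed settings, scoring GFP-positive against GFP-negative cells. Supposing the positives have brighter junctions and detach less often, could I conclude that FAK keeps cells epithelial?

Most people would ask about staining drift, which one batch and fixed settings should cover. But my reference group is in contact with the treated one, and if a reference already carries the phenotype, the measured effect shrinks or even changes sign. Mice missing one copy of the cilia gene Ift88 can already regenerate muscle poorly, so using them as controls makes losing both copies look milder.

My GFP-negative cells could be worse than that. With FAK they show weakened E-cadherin and make up most of the detached cells. The evidence is mainly qualitative, and influence from neighbours is only a suggested explanation, since cells might also lose the plasmid.

So no: that result could come from a transfection that promotes detachment, with the internal comparison pointing backwards. I need separate GFP-only spheroids of the same size and transfection efficiency. I'll take test-minus-control differences in detachment for the whole population, the positives and the negatives, then repeat them for junctional E-cadherin at matched positions. I'll report the overall change first, and then which cells carry it.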